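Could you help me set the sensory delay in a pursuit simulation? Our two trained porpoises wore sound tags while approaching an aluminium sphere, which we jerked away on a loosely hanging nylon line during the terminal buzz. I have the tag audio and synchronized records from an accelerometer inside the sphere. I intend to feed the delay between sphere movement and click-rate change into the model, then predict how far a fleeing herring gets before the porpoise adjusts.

Your predicted head start scales with that delay, so take time zero from the porpoise's echoes. The accelerometer registers the nylon tightening and the sphere turning, which barely alter the echo. It can lead by about 100 ms, enough to double both the delay and the distance covered at constant speed.

1. Bandpass the audio at 100–250 kHz and take the Hilbert envelope. Plot the segment after each click as a decibel column, with range = sound speed × echo delay / 2.
2. Keep trials with a sharp V in the sphere's trace. Its apex, where range starts rising, is zero.
3. Within 500 ms of zero, calculate the proportion of inter-click interval changes that are positive in 50 ms bins. Your delay is the first bin after zero exceeding chance, estimated from 1,000 random pairings that apply one trial's buzz-start-to-zero delay to another's buzz.
4. Measure pull strength as gravity-free root-mean-square acceleration over 500 ms from the first transient.

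The apex can understate the delay, so if turns are rounded, also run the model with latency from the first slope change. Restrict your predictions to fast escapes.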